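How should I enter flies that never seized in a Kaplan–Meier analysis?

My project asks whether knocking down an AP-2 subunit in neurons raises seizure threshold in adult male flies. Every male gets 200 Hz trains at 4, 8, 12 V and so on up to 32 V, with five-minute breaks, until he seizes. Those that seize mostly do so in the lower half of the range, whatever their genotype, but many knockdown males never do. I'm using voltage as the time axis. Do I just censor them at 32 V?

Hold off, because censoring asserts that their thresholds exceed 32 V. Your opening trains may instead have made them seizure-resistant. Five-minute breaks don't guarantee recovery, and the knockdown could be affected more than the control.

This isn't firmly established, so test your own lines. Randomize new males of both genotypes to your current sequence or to just 24, 28 and 32 V, then compare the percentages that seize. Unchanging thresholds would give each genotype similar percentages either way. If skipping the weak trains produces more seizures, drop Kaplan–Meier and report the genotype comparison separately for each sequence.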